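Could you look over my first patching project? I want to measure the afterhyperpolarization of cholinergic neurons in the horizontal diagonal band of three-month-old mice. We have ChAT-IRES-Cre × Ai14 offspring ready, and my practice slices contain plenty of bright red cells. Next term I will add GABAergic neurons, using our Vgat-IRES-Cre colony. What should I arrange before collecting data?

Your existing mice will probably serve. In the basal forebrain, ChAT-Cre crosses are usually about as specific as Cre-dependent virus given to adults: nearly all labeled cells are cholinergic, against roughly nine in ten or better with virus. However, results vary between labs and animals, and brightness cannot establish identity.

Immunostain sections from three-month-old mice for ChAT. Within the diagonal band, divide double-labeled cells by all red cells, aiming for at least 95%. Inspect every recording animal too, and exclude the occasional mouse with obvious off-target expression.

For next term, use virus. A cross permanently records Cre activity from any age, and a Vgat cross can label most cholinergic neurons here. Inject about 30 nl of AAV10-hSyn-DIO-mCherry, at a few times 10^12 genome copies per ml, into eight-week-old mice, then wait four weeks. Confirm that labeled cells contain Vgat mRNA and rarely stain for ChAT, and that injected Cre-negative littermates are essentially blank. Patch away from the track, filling cells with biocytin to identify them afterward.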